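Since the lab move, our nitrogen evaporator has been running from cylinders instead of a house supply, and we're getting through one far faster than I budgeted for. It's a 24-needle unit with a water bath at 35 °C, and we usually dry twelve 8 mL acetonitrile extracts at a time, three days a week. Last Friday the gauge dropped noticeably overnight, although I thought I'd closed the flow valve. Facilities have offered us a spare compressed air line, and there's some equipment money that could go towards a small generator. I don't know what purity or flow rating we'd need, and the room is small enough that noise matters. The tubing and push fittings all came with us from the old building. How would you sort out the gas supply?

I'd fix the probable leak first, then use the air line if your analytes tolerate oxygen. Pressurise the system, close the flow valve and cylinder, and watch the gauges for 30 minutes. Brush leak detector over the regulator connection and push fittings, recut or replace old tubing, and check for gas passing the closed valve by dipping the needles in water. Rinse and dry everything afterwards, especially if you analyse surfactants. Always close the cylinder overnight, as leaking nitrogen can deplete oxygen in a small room.

Shut off the twelve unused needles and use just enough flow to dimple the liquid. At roughly 0.3 L/min each, twelve needles use about 220 L an hour, so a large 9,000 L cylinder should last around 40 running hours.

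Air is cheap and quiet. Fit a regulator, a coalescing filter and activated carbon, plus a dryer if the line is wet. Compare blanks and low spikes dried under air and nitrogen in triplicate before switching, and vent the acetonitrile into a hood.

If recoveries fall under air, choose a membrane generator fed from that line, which avoids compressor noise. About 10 to 15 L/min at 95 to 99% purity covers all 24 needles for most work. Check that facilities can supply around 7 bar and several times that flow. For very oxidation-sensitive extracts, keep a cylinder.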